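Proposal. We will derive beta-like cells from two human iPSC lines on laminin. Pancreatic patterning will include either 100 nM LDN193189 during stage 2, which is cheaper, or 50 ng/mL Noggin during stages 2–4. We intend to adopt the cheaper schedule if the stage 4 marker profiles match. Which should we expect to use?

Review. The decision rests on an intermediate, and intermediates can be plentiful while completion fails. In Hydra, gadolinium multiplies the cups that engulf fluid without detectably adding filled vesicles, for reasons still unresolved. Your progenitors are the cups, and matching profiles could lead you to adopt the less productive schedule.

Expect to use Noggin. Without BMP inhibition, PDX1+/NKX6.1+ cells can co-express intestinal CDX2 and induce poorly. Both schedules lower CDX2 while preserving double-positivity, yet on the limited evidence only sustained Noggin improves endocrine differentiation. Whether compound or timing matters is unknown.

Measure CDX2 within the double-positive gate, treating it only as a warning. Then induce both conditions side by side in each line, check NEUROD1 and NKX2.2 after about three days, and decide on C-peptide+/NKX6.1+ yield.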